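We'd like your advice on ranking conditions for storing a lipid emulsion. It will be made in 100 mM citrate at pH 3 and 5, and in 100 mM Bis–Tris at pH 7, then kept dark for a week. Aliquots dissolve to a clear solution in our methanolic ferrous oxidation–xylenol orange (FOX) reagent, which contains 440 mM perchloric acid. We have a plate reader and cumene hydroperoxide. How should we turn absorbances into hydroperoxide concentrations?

Light scattering is the first concern with any emulsion, but yours dissolves clear, so it needn't detain us.

Think instead about how each treatment brings its own medium into the detection reaction. A medium can change how much colour a given quantity produces. Unless the calibration follows that change, a ranking of samples is partly a ranking of how well the assay works in each.

For you, the media are the three buffers. FOX remains sensitive to buffer and pH even with acid in great excess, for reasons still unexplained. In Tris, the response roughly doubles between pH 8 and 10. In your buffers, expect cumene hydroperoxide to read highest in citrate at pH 5, perhaps a third above Bis–Tris at pH 7. The evidence is limited and doesn't extend to emulsions, but I would suspect a common curve of making pH 5 look more rancid than it is. You might discard a good formulation.

Build three calibrations, one for each buffer and pH. Use the batches that went into the emulsions, at the same concentration, and include a blank with each. Add 30 µL of standard or sample to 150 µL of fresh reagent, wait 15 minutes at room temperature, and read at 570 nm. Fit only the linear portions, and divide each blank-corrected sample by the slope that belongs to it. Check that a known addition of hydroperoxide is recovered from each emulsion, then rank the results as cumene equivalents.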